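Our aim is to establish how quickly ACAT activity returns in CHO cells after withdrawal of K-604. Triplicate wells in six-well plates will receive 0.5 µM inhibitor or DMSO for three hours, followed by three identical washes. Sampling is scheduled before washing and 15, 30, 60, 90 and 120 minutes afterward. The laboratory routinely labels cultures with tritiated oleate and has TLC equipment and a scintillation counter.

The primary endpoint will be lysate activity in cholesterol-rich mixed micelles. Routine oleate labeling would overstate recovery, because cholesterol stranded near the inhibited enzyme is esterified in a burst upon withdrawal. Micelles equalize that substrate while leaving K-604 inhibition detectable.

We will lyse each well in 75 µL buffer (2.5% CHAPS, 1 M KCl, 50 mM Tris, 1 mM EDTA, protease inhibitors) and measure protein. We will vortex 10 µL into 100 µL of 11.1 mM phosphatidylcholine, 1.8 mM cholesterol and 9.3 mM taurocholate. After five minutes on ice, 10 nmol radiolabeled oleoyl-CoA with albumin starts a ten-minute reaction at 37°C. Chloroform:methanol (2:1) with 50 µg cholesteryl oleate carrier stops it, and TLC isolates the ester for counting.

Activity equals (sample dpm − blank dpm) ÷ (dpm per pmol × minutes × mg protein assayed), reported as a percentage of time-matched DMSO.

Controls must show linear product formation and dose-dependent inhibition without washout. Values clearly above DMSO will prompt checks of cholesterol saturation and ACAT abundance.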